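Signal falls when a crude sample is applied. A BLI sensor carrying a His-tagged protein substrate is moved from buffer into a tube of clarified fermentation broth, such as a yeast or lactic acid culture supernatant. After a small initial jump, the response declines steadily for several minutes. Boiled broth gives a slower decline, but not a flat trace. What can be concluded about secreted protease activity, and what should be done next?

The result is compatible with a secreted protease, but does not yet demonstrate one. Assuming this is a Ni-NTA sensor, much of the decline could be intact substrate coming off. These broths are often at pH 4 to 5, where His tags bind poorly, and contain citrate, lactate, histidine and peptides that compete for nickel. All of these survive boiling, which would explain the residual decline. The initial jump is probably a matrix effect or nonspecific binding.

The extra loss in unboiled broth suggests something heat-sensitive, but boiling also precipitates proteins and can shift pH, so the difference is not a clean protease rate.

The quickest decisive test is in solution. Incubate substrate at about 0.2 mg/mL with untreated broth, boiled broth and buffer at the same pH, sample at 0, 1 and 4 hours and overnight, and run SDS-PAGE alongside broth alone. Fragments appearing only with untreated broth establish proteolysis. An anti-His blot helps if the lanes are crowded.

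To make the BLI assay interpretable, I would do the following:

- Measure the broth pH and run uninoculated medium adjusted to match. A falling trace there shows loss without secreted enzyme.
- Desalt the broth into your baseline buffer to remove small competitors. Filtrate from a 3 kDa concentrator makes a useful protease-free blank.
- Switch to biotinylated substrate on streptavidin sensors if you need acidic conditions. For desalted samples near pH 5.5, first try a short final wash and digestion in a 4 µL drop holder, if available. Net leaching can essentially stop there, probably through rebinding, but confirm that your blank is flat. Neutralising the broth stabilises nickel capture but can silence yeast aspartic proteases.
- Test pepstatin A, AEBSF and E-64 separately, with matched solvent controls. Save EDTA for gels or streptavidin sensors, because it strips nickel.
- Run a twofold dilution series, looking for blank-subtracted initial slopes proportional to the amount of broth.

If the gel is negative, concentrate the supernatant tenfold and try fluorescent casein, since your protein may be a poor substrate. With lactic acid bacteria, test washed cells too, because their main proteinases are usually anchored to the cell wall.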